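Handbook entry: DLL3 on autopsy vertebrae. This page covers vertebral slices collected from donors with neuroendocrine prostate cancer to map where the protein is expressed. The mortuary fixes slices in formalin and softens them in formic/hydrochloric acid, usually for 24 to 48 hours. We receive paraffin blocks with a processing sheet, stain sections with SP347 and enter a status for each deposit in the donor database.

1. Confirm the acid and duration, because prolonged strong acid can both create and weaken staining.
2. Read membrane and cytoplasm separately, because authentic signal is usually granular and cytoplasmic.
3. After such exposure, enter membrane-only deposits as "indeterminate, possible decalcification artefact", whatever their extent. Negative cells can acquire this appearance, and positive cells can lose their real signal.
4. Resolve them with undecalcified tumour, preferably from that deposit, since recutting reverses nothing.
5. Send known negative material through the same acid to check locally, because the supporting evidence comes only from cell lines.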